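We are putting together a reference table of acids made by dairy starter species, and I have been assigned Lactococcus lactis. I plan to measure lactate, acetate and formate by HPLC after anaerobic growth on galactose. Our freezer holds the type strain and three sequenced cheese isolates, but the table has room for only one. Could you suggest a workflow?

Establish that the pathways for all three acids work in the particular strain you will report. Defaulting to the type strain can erase a product from a species' entry. Gardnerella vaginalis illustrates the risk: its type strain, ATCC 14018, has an early stop codon in pyruvate formate-lyase and makes no detectable formate, although UPII 315-A and other Gardnerella secrete it and another vaginal anaerobe consumes it. Whether any of your lactococci has a comparable defect needs checking.

1. Locate the genes for lactate dehydrogenase, phosphate acetyltransferase, acetate kinase, pyruvate formate-lyase and its activating enzyme in all four genomes.
2. Align them with copies from other L. lactis strains and look for stops, frameshifts and missing ends. A database hit is insufficient because broken genes still match.
3. Grow promising candidates in triplicate without oxygen for about 48 hours, and subtract the acids in uninoculated galactose medium.
4. Select a correctly identified strain with intact genes and measured secretion, favouring the type strain only if it qualifies equally.

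Name the strain in the table, since its yields may differ from those of others.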